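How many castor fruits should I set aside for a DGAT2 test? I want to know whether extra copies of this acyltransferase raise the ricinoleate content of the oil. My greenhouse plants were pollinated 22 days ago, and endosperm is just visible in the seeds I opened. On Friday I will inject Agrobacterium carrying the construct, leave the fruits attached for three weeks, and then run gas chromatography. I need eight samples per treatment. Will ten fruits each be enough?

Your seeds will be under 30 days old on Friday, and nearly all castor seeds injected at 20–30 days abort within 20 days. Extra fruits won't fix that. Wait until about 40 days after pollination, when seeds tolerate injection better and oil synthesis is fastest. Much later, little synthesis remains to influence. Even with a dilute suspension (optical density 0.2) and a second hole to release pressure, expect to lose 50–60%. For eight survivors, inject at least 8 ÷ 0.4 = 20 fruits per treatment, adding more for any that fail to express.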